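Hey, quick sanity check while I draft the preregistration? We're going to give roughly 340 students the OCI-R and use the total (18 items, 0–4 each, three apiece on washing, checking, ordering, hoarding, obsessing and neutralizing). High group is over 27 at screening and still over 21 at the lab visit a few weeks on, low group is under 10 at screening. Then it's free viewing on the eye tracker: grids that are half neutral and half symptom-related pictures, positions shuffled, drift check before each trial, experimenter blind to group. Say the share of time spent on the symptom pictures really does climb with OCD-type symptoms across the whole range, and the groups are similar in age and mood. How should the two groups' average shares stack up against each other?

The comparison depends on whether the cutoffs really separate students by OCD-type symptoms. One concern is that the OCI-R total includes hoarding, which is now classified as a separate disorder. Those three items can contribute at most 12 points, however. Anyone scoring at least 28 at screening therefore has at least 16 points from the other subscales, while a low scorer has at most 9 altogether. Even at the lab threshold of 22, at least 10 points must come from other symptoms. Hoarding could change a few borderline inclusions, but it cannot make the groups overlap on those scores, and it generally correlates positively with the other subscales anyway.

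Regression to the mean is another consideration, particularly because only the high group has to qualify again. Some low scorers will drift upwards by the visit, and some high scorers downwards. Erasing the contrast would require the low group's average to rise from under 10 to above 21 within a few weeks, far beyond plausible retest movement. Modest narrowing is the realistic outcome.

Given a share that truly climbs across the whole symptom range, and groups similar in age and mood, the high group should spend a larger average share of viewing time on the symptom pictures than the low group. That directional prediction is sound to preregister. Selecting the extremes should produce a larger gap than a median split would, although its size depends on the slope, and neither group's share necessarily has to exceed 50%.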